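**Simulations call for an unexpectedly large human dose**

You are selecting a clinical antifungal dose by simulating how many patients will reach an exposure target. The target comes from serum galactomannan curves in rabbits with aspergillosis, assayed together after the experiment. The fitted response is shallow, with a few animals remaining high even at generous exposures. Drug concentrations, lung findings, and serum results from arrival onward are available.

**Check the rabbits' pre-inoculation values before raising the dose.** Some rabbits have persistently high galactomannan without infection. A model treats them as drug failures, which tends to inflate the target and every dose derived from it. Baseline subtraction is unreliable because high background conceals change.

**Repair the target.** Have someone blind to treatment apply one baseline cutoff, starting from 0.5 and checked against uninfected animals. Remove the galactomannan data of baseline-positive rabbits, but retain their pharmacokinetics. Keep every rabbit that became positive only after inoculation, and compare high profiles with lung findings.

Refit, benchmark against a licensed drug at human exposures, and rerun the simulations. Report exclusions by group and the dose obtained with and without them. If few animals remain, the target may need another experiment. If all baselines were low, this explanation does not apply.

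**Prevent a recurrence.** Read baselines during acclimatization and again within a day before inoculation, replacing confirmed positives before randomization. Prevalence is poorly documented, so test your own colony before ordering many reserves.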